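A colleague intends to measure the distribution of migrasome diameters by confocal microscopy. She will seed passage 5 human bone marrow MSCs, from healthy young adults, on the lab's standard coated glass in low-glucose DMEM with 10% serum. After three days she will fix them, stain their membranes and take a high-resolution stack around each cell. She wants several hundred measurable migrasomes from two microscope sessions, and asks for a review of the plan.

The routine of fibronectin and a long incubation will give her fewer migrasomes per stack than she could have. On fibronectin, the number per cell goes down between days one and three, while detached migrasomes increase. The coating itself also costs her, because at 24 hours these MSCs bear more on poly-L-lysine than on fibronectin, collagen IV, laminins or untreated glass.

She should coat with poly-L-lysine at 5 µg/cm² and fix at about 24 hours, a working time that has yet to be optimised for this surface. Her first run should include fibronectin at the same dose. She can find the swellings on retraction fibres with fluorescent wheat germ agglutinin and verify them with TSPAN4, using fibronectin as the positive control. She should count at least 50 cells on each surface, repeat in an independent culture, and report diameters by coating.

She needs no migration trails, chemoattraction tests or uptake assays, which would be reasons to retain fibronectin. I recommend poly-L-lysine with next-day fixation, provided her counts favour it.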